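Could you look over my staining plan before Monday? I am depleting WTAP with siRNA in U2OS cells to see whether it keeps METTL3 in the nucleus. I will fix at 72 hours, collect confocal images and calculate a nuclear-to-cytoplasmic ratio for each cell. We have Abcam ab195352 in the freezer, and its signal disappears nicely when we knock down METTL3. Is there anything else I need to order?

Order Proteintech 15073-1-AP and use it for the imaging. Although ab195352 sees both pools on westerns, it largely misses cytoplasmic METTL3 in fixed cells. Real movement after WTAP depletion could look like nuclear fading or no change. Your knockdown establishes specificity, but cannot expose a pool that never stained.

Titrate the new antibody for the best separation between control and METTL3-depleted cells in each compartment. Add a positive control: 5 mM aspirin plus 3 mM nicotinamide for 24 hours can drive METTL3 into the cytoplasm of breast cancer cells, though you would need to confirm that in U2OS.

This advice rests on one laboratory's evidence, so test your lot. Blot whole-cell, nuclear and cytoplasmic lysates from every condition for METTL3 and purity markers. If possible, express tagged METTL3 in METTL3-depleted cells and check that tag and antibody staining shift together.

Once the positive control stains, divide each cell's background-subtracted nuclear mean by its background-subtracted cytoplasmic mean, and report both means too. Trust a shift when imaging and fractionation agree in direction.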